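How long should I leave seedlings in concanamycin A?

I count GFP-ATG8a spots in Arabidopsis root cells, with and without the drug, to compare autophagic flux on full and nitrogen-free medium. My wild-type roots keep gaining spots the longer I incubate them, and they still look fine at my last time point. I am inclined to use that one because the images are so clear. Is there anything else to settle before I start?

Best answer: Wild type can tell you how soon to look, but you need an autophagy-null line to learn when to stop. Prolonged treatment disturbs other trafficking, and the reporter can collect in aggregates or on other membranes even in healthy roots. You would count those spots as flux.

Put the same reporter into a matched atg7 null. Run drug and vehicle time courses in both lines on both media, checking viability and loss of vacuolar acidity. At each time, calculate Δ, the mean spots per cell with drug minus the mean with vehicle. Spots already present in the mutant are no reason to reject a time.

Your minimum exposure is where the vacuole is impaired and wild-type Δ is reproducibly positive. Your maximum is where mutant Δ starts leaving zero, or sooner if counts saturate or roots suffer. Pick one time between them that suits both media, even if the block is still partial. At that exact time, confirm that the confidence interval for mutant Δ rules out anything big enough to alter your conclusion. If no time qualifies, change the dose or drug.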